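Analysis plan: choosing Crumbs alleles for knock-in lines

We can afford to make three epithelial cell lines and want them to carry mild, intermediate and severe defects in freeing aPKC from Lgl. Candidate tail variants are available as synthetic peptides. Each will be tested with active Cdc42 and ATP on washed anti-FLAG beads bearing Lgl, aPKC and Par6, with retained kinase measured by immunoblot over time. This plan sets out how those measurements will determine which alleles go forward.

Once isolated on beads, this complex behaves largely as if its kinase held no nucleotide. ATP therefore dissociates most of it within minutes, skipping the slow ADP exit that Crumbs and Cdc42 seem to promote. A severe allele could pass as normal.

Only time courses from ADP-loaded beads will inform selection. Loading will use 10 µM ADP with 10 mM MgCl2 in Tris-buffered saline, provisionally for 10–15 minutes, with the ADP left in. Reactions at 16 °C will receive 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, directly followed by 100 µM ATP.

A preparation qualifies if loading strongly reduces ATP-only release and wild-type regulators recover it. A persistent early drop will prompt longer loading or more ADP.

We will fit baseline-normalized aPKC/Lgl over 15 minutes to F(t) = P + (1 − P)exp(−kt), where P is the residual fraction. Alleles will be ordered by k(1 − P), or early slope when slow, against ATP alone. If all resemble wild type, we will reduce the peptide. Because this ranking is unvalidated, it must reproduce in a fresh preparation before editing begins.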